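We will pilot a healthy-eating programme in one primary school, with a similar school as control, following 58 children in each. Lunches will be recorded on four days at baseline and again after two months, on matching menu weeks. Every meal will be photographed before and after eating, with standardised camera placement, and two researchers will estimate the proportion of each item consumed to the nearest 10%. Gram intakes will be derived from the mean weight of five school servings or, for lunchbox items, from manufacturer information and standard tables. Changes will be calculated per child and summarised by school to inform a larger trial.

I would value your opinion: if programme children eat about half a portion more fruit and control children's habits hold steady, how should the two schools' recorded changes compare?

What matters is whether any measurement error changes between visits differently in the two schools. Coders will sometimes disagree, but a steady tendency to score high or low largely cancels in each child's change. A disagreement of one 10% step on an 80 g portion is 8 g, against an expected gain of about 40 g, and scattered disagreements shrink greatly over four days and 58 children. To erase the effect, scoring would have to drift by about five steps on a daily portion in just one school. That is implausible with standardised before-and-after photographs, particularly if both researchers code a mix of schools and visits.

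The conversion to grams cancels less perfectly, because the programme children's extra fruit has no baseline counterpart. However, if the reference weight were 10 to 20% off, a 40 g gain would read as roughly 32 to 48 g, leaving the conclusion intact. The same applies to table weights for lunchbox fruit. Matching menu weeks keeps the foods comparable, and additional pieces of fruit will appear in the photographs.

You should therefore expect the programme school to record a rise of about half a portion, roughly 40 g per lunch if a portion is 80 g and the extra is eaten at lunch, while the control school stays near zero. The difference between their changes should be about half a portion, allowing for day-to-day variation, and your method is suitable for estimating it in this pilot.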